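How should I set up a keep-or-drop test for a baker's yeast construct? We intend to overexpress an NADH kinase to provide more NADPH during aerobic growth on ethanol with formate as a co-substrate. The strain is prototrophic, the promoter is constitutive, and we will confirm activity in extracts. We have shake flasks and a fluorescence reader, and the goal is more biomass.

You would be pushing more of a useful but reactive resource into a system whose normal outlet is partly obstructed. In that position, the harm done by an excess can consume the gain, and the final output barely moves.

The resource here is reducing power, and the obstruction is formate's inhibition of respiratory complex IV, which generates reactive oxygen species (ROS). Extra NADPH might worsen this, through electron leakage or by repressing antioxidant defences. You could then read unchanged biomass as proof that the cells had enough NADPH all along.

Oxidative damage can mask the benefit of an added NADPH source, but the evidence comes from a different yeast and enzyme, and other labs often see ROS fall. Build a check into your test.

Grow three independent clones of each strain, parent included, in flasks containing either 10 mg/L butylated hydroxytoluene or the same amount of its acetone solvent. Record final biomass, then stain samples for 30 minutes with 20 µM dichlorofluorescin diacetate and read ROS at 485/535 nm, normalised to optical density. An equal lift in both strains means only general stress relief. If the antioxidant preferentially helps the kinase strain and puts it above the treated parent, keep it. If ROS stay high under treatment, postpone the decision and try another form of protection.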